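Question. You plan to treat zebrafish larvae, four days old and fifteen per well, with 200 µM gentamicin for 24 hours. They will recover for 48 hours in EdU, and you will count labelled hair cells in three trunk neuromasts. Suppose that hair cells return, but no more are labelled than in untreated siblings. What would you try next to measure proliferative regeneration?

Model answer. Recording begins a full day after the trigger is first applied. Any response that peaks early can be underestimated this way, particularly against a background that keeps growing. In pooled stem cell screens, for instance, the strongest differentiation factors act within a day, but their cells are then outgrown, so a late harvest loses them.

Here the trigger is hair cell death. Proliferation peaks about 12 to 21 hours after acute injury, so many precursors probably finish copying their DNA before EdU arrives. Controls meanwhile gain label through normal growth, and regeneration could wrongly appear to need no division.

Since EdU started at washout can miss the whole increase, I would give 500 µM EdU together with the gentamicin for 24 hours, and EdU alone to siblings. I would fix some of each group at washout to count survivors, chase the rest in plain medium for 48 hours, and check that treated larvae now have more labelled hair cells than controls.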